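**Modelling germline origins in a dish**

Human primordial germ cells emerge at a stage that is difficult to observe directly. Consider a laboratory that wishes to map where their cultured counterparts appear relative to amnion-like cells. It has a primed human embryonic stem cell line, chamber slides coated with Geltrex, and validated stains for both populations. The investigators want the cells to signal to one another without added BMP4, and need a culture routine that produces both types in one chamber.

Cover the cells with medium containing 4% Geltrex, prepared cold, roughly 2 hours after seeding. This early exposure permits germ cell-like and amnion-like cells to develop together. Since it falls within the recovery period after dissociation, the mixture must also contain the ROCK inhibitor Y-27632 at 10 µM. Switch to inhibitor-free overlay 24 hours after seeding and replenish it daily.

Allowing the customary day for attachment before adding matrix changes the outcome: epiblast-like or amniotic cysts form, but the germline population is missing. Two hours is a working interval, and marker counts should confirm it for each line.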